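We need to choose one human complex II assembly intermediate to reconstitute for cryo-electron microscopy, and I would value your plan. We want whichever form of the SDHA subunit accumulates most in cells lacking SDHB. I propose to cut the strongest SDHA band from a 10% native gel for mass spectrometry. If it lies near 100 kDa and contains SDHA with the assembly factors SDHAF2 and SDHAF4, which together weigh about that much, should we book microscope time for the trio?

Hold the booking, because that band is probably SDHA–SDHAF2 and you could solve the wrong structure. Among purified human proteins on 10% native gels, that pair migrates near 100 kDa, as do free SDHA and one rung of a ladder formed by SDHAF4 alone. The trio and SDHA–SDHAF4 migrate near 150 kDa. Some labs do assign bound SDHAF4 to the lower band, so settle this in your cells.

Use your reconstitution stocks to prepare both pairs and the trio, and verify their composition. Run them cold beside the extract, along with each single protein and several SDHAF4 concentrations. Probe entire lanes for all three, and try those positions first as your guide. Membrane-protein candidates would also need the extract's detergent and lipid.

If free SDHAF4 overlaps your band, remove SDHA from the cells while holding SDHAF4 levels comparable. SDHAF4 signal that remains probably doesn't belong to the intermediate.

Then immunoprecipitate each assembly factor and blot for its partners. Book the microscope for the complex that fits both the pull-downs and the gel.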